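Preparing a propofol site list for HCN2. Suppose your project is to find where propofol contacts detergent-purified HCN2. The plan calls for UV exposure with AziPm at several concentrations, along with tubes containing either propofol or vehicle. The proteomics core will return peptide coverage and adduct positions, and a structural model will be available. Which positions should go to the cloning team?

An adduct forms where activated AziPm reacts with the protein, and protection appears when propofol reduces that reaction. Protection can be absent beside a probable drug site, as it is on S6 of detergent-solubilized HCN1. Whether HCN2 behaves similarly needs checking, so allow for it.

1. Tabulate all repeatable adducts and flag coverage gaps as untested, so that missing data are not read as negatives.
2. Follow each peptide's labeled fraction across 3, 10, 30 and 100 μM probe to see which ones level off.
3. Set 10 μM probe plus 1 mM propofol against a vehicle match. Rank early, saturating, protected sites highest, as they have the most support. Demote any in a domain dispensable for the drug response.
4. Enter the unprotected sites as unresolved. They may reflect only probe sticking, but deleting them could remove a useful lead.
5. Send an unresolved site for cloning, after the leaders, when separate structural or functional evidence supports a nearby pocket, which may be one or two helical turns away.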